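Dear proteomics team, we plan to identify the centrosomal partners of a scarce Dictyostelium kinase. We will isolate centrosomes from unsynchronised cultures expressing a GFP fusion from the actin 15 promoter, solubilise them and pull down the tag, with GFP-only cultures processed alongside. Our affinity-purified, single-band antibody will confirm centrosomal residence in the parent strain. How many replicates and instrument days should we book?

Thanks for the details. Most people would worry about proteins sticking to the beads or tag, but your GFP-only cultures cover that.

My concern is that the bait will be far more plentiful than it normally is. Molecules in excess often lose their restriction to a time or place, possibly because their controls are swamped. In brain organoids, prolonged production of the messenger cAMP changes cell fate whether it is made in cilia or cytosol, perhaps because it overwhelms the boundary between them.

Your fusion could similarly sit on interphase centrosomes that the native kinase doesn't visit. Interphase cells dominate your cultures, so we could deliver a very reproducible list of the wrong partners. The antibody offers no guarantee, since a permanent coiled-coil protein of similar size might share its band and stain all cycle long. Two methods can agree on permanence and both be wrong.

Before booking, knock mNeonGreen into the kinase's own gene, without adding a promoter. Verify the insertion by PCR, check growth, and film with red tubulin every 15 seconds. Should it prove dim, double the tag instead of raising expression. If the signal persists through interphase, we can plan replicates from ordinary cultures. If it lasts only minutes, budget first for enriching that stage from the knock-in line.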